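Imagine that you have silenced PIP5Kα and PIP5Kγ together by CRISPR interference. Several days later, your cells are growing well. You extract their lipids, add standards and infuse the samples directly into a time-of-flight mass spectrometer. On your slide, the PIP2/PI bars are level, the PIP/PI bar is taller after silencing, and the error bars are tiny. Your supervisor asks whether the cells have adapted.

Notice that both charts share a denominator that nobody has examined. Sustained loss of these two kinases can lower PI without killing cells. We don't know how widely that happens, but consider the arithmetic. If PI and PIP2 each drop by a quarter, their ratio stays level, while unchanged PIP appears to climb by a third. Tiny error bars offer no protection.

So plot PI against its internal standard alone, pairing identically seeded cultures and using counts to judge cell input. Does the confidence interval exclude a drop that would alter your answer? If so, keep the ratios. Only with PIP2 demonstrably maintained may you discuss adaptation.

If PI has moved, try protein or cell number as the denominator, but expect more scatter. When the coefficient of variation equals the fractional change you seek, you need about sixteen replicates per group. Your honest answer may be "undetermined."

Then change the experiment. Expose unsilenced cells to several doses of a pan-PIP5K inhibitor for half an hour, verify PI again, and repeat with another compound.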